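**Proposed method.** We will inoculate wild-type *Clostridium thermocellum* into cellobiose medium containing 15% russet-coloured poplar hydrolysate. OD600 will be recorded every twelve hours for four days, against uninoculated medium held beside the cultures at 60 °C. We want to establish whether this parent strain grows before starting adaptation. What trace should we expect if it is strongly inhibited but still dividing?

**Reviewer's comments.** Heat might alter the medium, but your blank receives the same heating.

What remains is a second absorber in the light path that living material can alter. Its changes get booked as changes in the target. In brain imaging, similarly, blood can make fluorescence shift during running without any calcium change, possibly in part through vessel constriction.

Your absorber is the liquor, and losing it could flatten or reverse the trace, making a growing parent look arrested. Both wild-type and tolerant strains can lighten poplar hydrolysate enough for negative readings, so "no growth" needs more evidence.

1. From inoculation onward, read each mixed sample against water.
2. Spin it and promptly read its supernatant identically.
3. Subtract, and look for a rise exceeding replicate noise.
4. Verify flat or borderline cultures by counting cells.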